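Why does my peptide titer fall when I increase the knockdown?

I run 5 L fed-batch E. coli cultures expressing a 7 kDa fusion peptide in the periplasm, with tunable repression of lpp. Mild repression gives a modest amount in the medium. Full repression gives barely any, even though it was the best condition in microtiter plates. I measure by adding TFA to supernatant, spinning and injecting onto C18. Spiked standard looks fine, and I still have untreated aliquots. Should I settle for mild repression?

Hold off, because your true titer may not have fallen. With strong Lpp knockdown, reactor cultures shed outer membrane vesicles. The peptide is probably enclosed in them and lost during your TFA cleanup, sometimes almost completely. HPLC can still work with mild knockdown or in plates, which fits your description. Your spike only shows that you can recover free peptide.

Measure both conditions this way before choosing.

1. Take your aliquots from each time point. They should have had the cells pelleted and nothing else, since acid, filters and ultracentrifugation can all remove vesicles.
2. Heat them in SDS sample buffer to solubilize everything. Run a few dilutions on a Tricine gel (10–20% works), always alongside a dilution series of pure peptide. Add a sample from before product induction so you can spot host proteins at the same position.
3. Stain with Coomassie and quantify the full-length band, ignoring breakdown products and lanes beyond the standards' linear range.
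4. Divide the band's micrograms by the microliters of original supernatant in that lane, allowing for buffer and dilution. That is g/L of supernatant. Multiply by the liquid volume fraction for g/L of broth.
5. Inject matching early, middle and late samples. Trust HPLC only if it agrees with the gel within replicate error at every stage. If you see a good band and hardly any peak, quote the gel, using an immunoblot or mass spectrometry if its identity is uncertain.
6. Redo that check whenever you change repression, medium or scale. Do it for any new extraction too, and don't assume that urea opens vesicles.

To pursue the cause, compare supernatant OmpA with a no-knockdown control by blotting, and use extracellular DNA to estimate lysis. Extra OmpA without much lysis suggests vesicles, and electron microscopy can confirm them.

The enclosure explanation is an inference from a single peptide and host, so let your own comparison decide. Expect noisier numbers from densitometry, and remember that it counts product your purification might not recover.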